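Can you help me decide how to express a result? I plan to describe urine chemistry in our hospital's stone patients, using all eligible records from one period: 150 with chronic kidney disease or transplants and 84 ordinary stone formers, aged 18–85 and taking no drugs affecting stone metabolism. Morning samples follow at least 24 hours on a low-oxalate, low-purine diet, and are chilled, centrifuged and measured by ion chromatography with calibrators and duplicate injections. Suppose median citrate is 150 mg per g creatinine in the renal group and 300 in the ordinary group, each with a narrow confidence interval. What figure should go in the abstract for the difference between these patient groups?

The medians differ by 150 mg per g creatinine, and their ratio is 0.50. Before using those figures, it is reasonable to ask whether the lack of matching matters, since the renal patients may differ in age, sex, diabetes and hypertension, and some of these influence urinary citrate. That would matter if you were estimating how much kidney disease itself lowers citrate. Your aim, though, is to describe the patients your hospital sees, and you have included every eligible record from the period. Their ages and other illnesses are part of what those groups are. Adjusting for them would answer a different question, so the unadjusted comparison is the right one, with those characteristics shown in the usual baseline table.

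Give both medians so that readers can see the actual levels, and add interquartile ranges to show the spread among patients. Calculate a confidence interval for the comparison itself, for example by bootstrapping patients within each group and taking the difference or ratio of medians each time. The two separate intervals do not substitute for this, although their narrowness means that a twofold gap will be well clear of no difference. Keep the units as mg per g creatinine, since that is what you measured in the morning samples.

The figure for the abstract is 50% lower, or 150 mg per g creatinine in absolute terms. You could write: "Median morning urinary citrate was 50% lower in stone patients with chronic kidney disease or a transplant (n = 150) than in ordinary stone formers (n = 84), at 150 versus 300 mg/g creatinine (difference in medians, −150 mg/g; 95% CI, [lower] to [upper])."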